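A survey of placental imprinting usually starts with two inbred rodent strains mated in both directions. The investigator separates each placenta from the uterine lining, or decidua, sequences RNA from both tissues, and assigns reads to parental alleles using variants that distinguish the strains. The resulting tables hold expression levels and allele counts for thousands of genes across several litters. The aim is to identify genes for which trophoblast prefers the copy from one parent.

An invasive placenta cannot be dissected entirely free of maternal cells. Their RNA looks maternal in both crosses, so reciprocal agreement does not remove it. Screen the data first.

1. For each autosomal gene, take one strain's allele share when inherited from the mother and subtract its share when inherited from the father.
2. Divide expression in genotype-matched decidua by expression in placenta to obtain r. Among genes expected to be biallelic, the slope of bias against r estimates contamination, c. Subtract c × r from all scores.
3. Keep significant, replicated scores of at least 0.4 in magnitude. Remove genes with r above 3 and novel candidates enriched in blood. Retest new maternal candidates with your largest c and a cutoff such as 0.7.
4. Compare what remains with validated imprinted genes. An overwhelmingly maternal list with little nearby parent-specific methylation is suspect, although some imprinting does not depend on methylation.

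It is tempting to stop here, especially when the genome-wide ratio has returned to 50:50. However, the maternal cells carried into the sample come from the thin band touching invasive trophoblast, and that band is only a small part of the decidual reference. Its specialized genes can have a modest r, receive almost no correction, and pass every filter. Strong reciprocal maternal bias without decidual or blood enrichment therefore does not make contamination unlikely. The last two steps decide the matter.

5. Locate each maternal candidate's RNA by in situ hybridization or spatial single-cell analysis. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also expresses the gene.
6. Measure fetal allele use in cultured trophoblast, in cells of verified fetal genotype, or after embryo transfer into genetically distinguishable mothers.

Meanwhile, exclude these candidates from imprinting analyses and describe them as maternally biased in tissue, with trophoblast allele use unresolved. Paternal bias cannot arise from this contamination.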